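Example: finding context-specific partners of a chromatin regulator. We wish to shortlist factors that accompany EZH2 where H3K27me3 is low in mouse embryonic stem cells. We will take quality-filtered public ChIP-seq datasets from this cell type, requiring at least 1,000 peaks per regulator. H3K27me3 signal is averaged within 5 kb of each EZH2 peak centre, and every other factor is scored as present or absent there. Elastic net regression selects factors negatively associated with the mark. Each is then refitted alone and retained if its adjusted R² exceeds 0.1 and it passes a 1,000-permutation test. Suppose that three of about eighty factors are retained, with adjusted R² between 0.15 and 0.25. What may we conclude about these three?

I start with what is being measured. A peak means that DNA was enriched by an antibody across a population of cells, so the regression asks whether a factor's peaks pick out the EZH2 sites with less H3K27me3 around them.

Could noisy signals or miscalled peaks manufacture that pattern? Averaging over kilobases smooths local noise, and random errors in presence calls mostly weaken associations. With a thousand or more sites, an unrelated factor would explain roughly 0.1% of the variance or less, against the 15 to 25% here. Even allowing for clustered peaks and selection from eighty factors, that gap is too wide for chance. Patchy datasets could easily hide a real partner, but that limits the completeness of my list without undermining the three on it.

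What would I see if EZH2 had no special partners? Open, active promoters carry little H3K27me3, bind many factors and can give spurious ChIP peaks. If they made up a sizeable share of the EZH2 calls, promoter factors would show negative associations that survive permutation. I would expect that to affect many factors together, so retaining only three is somewhat reassuring, although elastic net can prune correlated predictors. I can check cheaply by looking at the single-factor fits for all eighty and seeing whether the three still stand out after adjustment for accessibility and EZH2 peak strength. This matters for explaining the association, which is a further step beyond shortlisting.

I would conclude that these three factors preferentially occupy EZH2 peaks with low H3K27me3 in these datasets, and are reasonable candidates for context-specific partners. I could not yet say that they bind EZH2, share a locus with it in the same cell or suppress methylation, nor that the other factors are uninvolved. I would follow up by confirming that the EZH2 signal at those sites disappears in knockout cells, then using sequential ChIP and factor depletion.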